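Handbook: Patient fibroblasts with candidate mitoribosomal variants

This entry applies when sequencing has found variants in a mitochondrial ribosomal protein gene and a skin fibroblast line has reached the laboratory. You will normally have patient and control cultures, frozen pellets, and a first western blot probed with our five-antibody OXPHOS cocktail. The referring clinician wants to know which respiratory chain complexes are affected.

The cocktail's only complex IV marker is MT-CO2. Although mitoribosomes make this protein, it can remain normal in cells with real complex IV deficiency, even in severe disease. Low NDUFB8 alone may therefore conceal a combined defect. The first two steps matter most.

1. Blot nuclear-encoded COX4, because it can fall while MT-CO2 holds. At about 17 kDa it runs near NDUFB8, so use a separate membrane or another host species and fluorescence channel. Never use it as the loading control.
2. Measure respiratory chain enzyme activities whatever the blot shows, because a band does not establish function.
3. If possible, run whole-cell proteomics against several controls. Plot log2(patient/control mean) for every subunit, grouped by complex and ribosomal subunit. Groupwide shifts can expose mild complex III loss that blots miss. Complex II should be preserved, while both ribosomal subunits may fall.
4. Report function and abundance separately, since they can disagree. Complex IV is deficient when activity is below our reference range. Its abundance is reduced when either marker or the subunit group is reproducibly below the control range. Write "unaffected in these cells" only when activity and several subunits are normal. With only a normal MT-CO2 band, write "undetermined."
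5. To test causation, transduce patient and control cells with wild-type cDNA or control vector, and calculate patient/control ratios within each vector. Deficits caused by the gene should improve only with the cDNA. Include uncoupled respiration, because basal respiration may recover little.

Never treat preserved MT-CO2 as evidence of a benign variant or mild defect. Statements about translation require pulse labeling.

The evidence for this pattern is thin, and its frequency is unknown. Low MT-CO2 remains informative, and COX4 may not always be more sensitive, so read both. Heart and skeletal muscle may be more affected than fibroblasts.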